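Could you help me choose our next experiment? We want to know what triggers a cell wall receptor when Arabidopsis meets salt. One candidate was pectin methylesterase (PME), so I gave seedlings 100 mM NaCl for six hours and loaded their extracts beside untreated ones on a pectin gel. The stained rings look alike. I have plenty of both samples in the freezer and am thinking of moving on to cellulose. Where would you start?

Stay with PME for now. Salt seems to make the enzyme already present work faster, so samples look alike once they share a gel.

Make fresh extracts using 500 mM KCl in place of NaCl. Run identical portions on two gels, one supplemented with 100 mM NaCl and one with water. Wider rings with salt indicate direct stimulation. That alone cannot tell you what happened in the seedlings, so probe their wall pectin with the 2F4 antibody too. More de-esterified pectin after treatment would keep PME a plausible trigger for your receptor.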